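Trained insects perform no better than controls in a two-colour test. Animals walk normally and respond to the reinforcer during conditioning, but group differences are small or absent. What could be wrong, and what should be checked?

With movement and reinforcer responses intact, my first suspect is the stimuli: either the colours look too similar to the insect, or attraction to the brighter one overwhelms learning. Split the existing data by trained colour and by side. If all groups favour one light, dim it until naive animals score about evenly on the readout and test length you will use. If they favour one side, look for stray light, odour or tilt. Also compare the spectra with the species' receptor sensitivities, since an even split doesn't prove discrimination. UV or blue against green is usually easy to tell apart.

Next comes the pairing. Responding to sugar or shock shows that it is detected, but the colour must also predict it. Start the colour a few seconds before the reinforcer, let them overlap, and verify the timing on video. Try six to ten trials per colour, a few minutes apart, in shuffled order. Make sure unpaired controls get the reinforcer well separated from either light, or they may learn too.

Third, the test may be missing a real memory. Handling, a changed context, a long delay or satiation can all suppress performance, and long unreinforced tests cause extinction. Test within a few minutes in the training apparatus, keep rewards small, and examine first choice and the first 30 to 60 seconds separately. Judge both against controls instead of 50:50, because matching lights on time can dim the one that holds animals longer until it loses the first choice, as may happen with UV in honey bees. To check your pair, plot control preference through the test and look for a reversal.

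Finally, the experiment may be too small. Distinguishing 65% from 50% with one choice per animal takes about 170 animals per group for 80% power. Time scores or repeated choices usually help, as does comparing groups trained to opposite colours, with the animal remaining the unit of analysis.

The quickest way to separate these is to train with an easy cue, such as an odour, using the same reinforcer and an immediate test. Success points to the visual stimuli or the original delay, while failure points to the schedule, motivation or readout. In that case, reproduce an established protocol for the species before changing one thing at a time.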